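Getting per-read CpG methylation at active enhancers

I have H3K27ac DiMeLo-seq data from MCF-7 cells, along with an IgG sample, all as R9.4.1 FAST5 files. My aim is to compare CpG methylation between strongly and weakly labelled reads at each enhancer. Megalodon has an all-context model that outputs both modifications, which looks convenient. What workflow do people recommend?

Use Nanopolish or nanoHiMe for the CpGs, and treat 6mA as a separate job. Although Megalodon outputs both marks, its all-context model reads CpGs poorly when 6mA is shifting the current around them. Your strongly labelled reads would get the worst calls, and that could pass for biology. The other two programs rely on hidden Markov models and lose very little.

After Guppy high-accuracy basecalling and minimap2 alignment, run either caller. Accept log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, dropping anything between.

For 6mA, work in bins of about 50 bp. I prefer nanoHiMe, although averaging Megalodon's adenine probabilities per bin works too. With nanoHiMe, begin at a strict log-likelihood ratio of 32 and adjust it, trading sensitivity against enrichment over IgG within peaks. Then connect the two tables by read name and location.

The evidence comes from nanoHiMe's developers and does not extend to R10, Dorado or Remora. Check correlation and mean signed difference against bisulfite values at labelled enhancers and elsewhere, since a global figure can mask trouble.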